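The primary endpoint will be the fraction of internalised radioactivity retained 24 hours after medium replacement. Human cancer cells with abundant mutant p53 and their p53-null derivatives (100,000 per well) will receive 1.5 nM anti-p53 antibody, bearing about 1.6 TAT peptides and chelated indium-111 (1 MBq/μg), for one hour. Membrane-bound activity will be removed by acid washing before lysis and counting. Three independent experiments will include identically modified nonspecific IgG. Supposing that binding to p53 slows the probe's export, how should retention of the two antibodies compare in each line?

What I am counting is acid-resistant indium-111, whether it sits on antibody bound to p53, on antibody trapped in endosomes, or on lysosomal fragments. Chelated indium tends to stay in cells after its carrier is degraded, so I would expect appreciable retention even with no p53 binding. That background could narrow the difference, but would erase it only if almost no probe reached p53 or almost none left the cells. Given that binding slows export, neither seems likely. Without binding, the two antibodies should simply match within each line.

Could the conjugate damage cells and make them shed activity? The TAT concentration is only about 2.4 nM, roughly a thousandfold below the micromolar levels that disturb membranes. The activity is about 0.23 MBq/mL for one hour, with only a small share internalised, so substantial killing within a day is unlikely. The control IgG also carries the same modifications.

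I therefore expect the anti-p53 probe to show a higher retained fraction than nonspecific IgG in the mutant-p53 cells, and the two to show similar, nonzero retention in the null cells. That difference, confined to the p53-expressing line, would support retention through p53 binding.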